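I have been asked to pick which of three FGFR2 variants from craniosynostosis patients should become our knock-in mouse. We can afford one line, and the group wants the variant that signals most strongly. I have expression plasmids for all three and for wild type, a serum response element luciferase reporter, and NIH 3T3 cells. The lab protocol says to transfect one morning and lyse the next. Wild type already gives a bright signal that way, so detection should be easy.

The mouse depends on my ranking, and that bright wild type worries me. By 24 hours, overexpression may have driven the response to its ceiling, so receptors that differ about threefold could tie. I would be choosing a mouse from noise. The kinase cascade between receptor and reporter is not enough reason to wait overnight.

I will therefore lyse about 9 hours after adding the transfection mix, using 100 ng each of receptor and reporter plasmid per well of a 24-well plate. On a second plate, read at 24 hours, I will double the receptor dose from about 6 ng until the signal levels off, holding reporter constant and balancing total DNA with empty vector.

For each time and dose separately, I will divide every signal by the empty-vector signal, then divide each variant's induction by wild type's. I will rank only where all four exceed background and are still climbing, with a matching immunoblot showing equal abundance. Nine hours has little evidence behind it, so if signals are barely detectable, I will go somewhat later.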